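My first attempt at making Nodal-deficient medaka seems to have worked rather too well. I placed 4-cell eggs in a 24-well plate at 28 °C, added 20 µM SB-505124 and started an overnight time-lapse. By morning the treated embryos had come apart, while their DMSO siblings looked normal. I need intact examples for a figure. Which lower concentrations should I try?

Calling this a simple overdose would overlook the starting stage. Unlike zebrafish, medaka can disintegrate when this drug arrives before the blastula stage, so dilution alone may fail. Grow the next clutch untreated for roughly 6–8 hours, confirm stages 10–11 under the microscope, and only then apply 7.5 µM continuously. Film until about 45 hours, looking for absent somites, severe central nervous system defects and, often, cyclopia. How disintegration depends on dose is poorly documented, so tally it separately against DMSO siblings. Tune the concentration only with that later start fixed.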